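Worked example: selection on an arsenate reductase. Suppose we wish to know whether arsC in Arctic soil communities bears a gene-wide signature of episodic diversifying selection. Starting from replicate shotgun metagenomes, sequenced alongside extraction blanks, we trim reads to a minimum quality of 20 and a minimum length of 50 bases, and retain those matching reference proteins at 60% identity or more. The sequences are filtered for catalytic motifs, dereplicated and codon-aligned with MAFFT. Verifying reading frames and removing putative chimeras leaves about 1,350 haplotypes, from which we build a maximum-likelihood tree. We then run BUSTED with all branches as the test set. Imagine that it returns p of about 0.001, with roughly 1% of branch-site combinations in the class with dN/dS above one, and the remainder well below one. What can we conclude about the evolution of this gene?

The small p-value says that a model allowing some dN/dS above one fits this alignment better than a model forbidding it. The evidence comes from a thin tail, about 1% of branch-site combinations, so we must ask what else could put codons there.

A few misaligned codons in one sequence look like several amino-acid changes on one branch, which is just what BUSTED detects. For this to be negligible, such errors would have to be much rarer than the signal. We have no assurance of that. These are short, divergent metagenomic sequences, admitted at identities down to 60%, and their ends and indels are hard to align. Checking frames and removing chimeras does not catch in-frame misalignment. Nor do 1,350 haplotypes average the problem away: testing every branch pools the errors, and even a fraction of a percent of misplaced codons could produce this significance.

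We should therefore see whether the supporting codons cluster near gaps, at sequence ends or on single terminal branches. We should then mask uncertain regions, realign with a codon-aware method and refit with an error-absorbing class, as in BUSTED-E. A signal that survives, in well-aligned codons supported by multiple reads, would be credible.

For now, we can conclude that arsC is predominantly under purifying selection. Episodic diversifying selection is not established, because residual alignment error could account for the result.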